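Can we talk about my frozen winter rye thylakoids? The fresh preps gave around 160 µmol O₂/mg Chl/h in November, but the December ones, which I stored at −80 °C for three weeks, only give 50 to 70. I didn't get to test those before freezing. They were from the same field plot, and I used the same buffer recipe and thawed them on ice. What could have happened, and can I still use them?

My best bet is freezing damage, but without a fresh December measurement you can't separate that from a real seasonal decline.

- Freezing can damage membranes and the water-splitting complex, especially in dilute or slowly frozen samples. Snap-freeze single-use aliquots at 2 mg Chl/mL or more in buffer with 0.4 M sucrose, and assay promptly after thawing.
- Frost and bright light may have photoinhibited the plants. Leaf Fv/Fm well below 0.8 after dark adaptation would support this.
- If you use ferricyanide alone or methyl viologen, plastocyanin lost during freezing can lower the rate. Try 0.5 mM DCBQ with 1 mM ferricyanide to measure PSII directly.

The quickest check is to make a fresh prep, assay it, then freeze some exactly as before and retest the next day and at three weeks. A similar drop of about 60% points to freezing or storage, while good retention points to the December material. Include a leftover November aliquot if you have one.

You can still use the December preps for pigments and immunoblots, and probably for relative treatment effects within a prep. Don't compare their rates with fresh November ones or apply a correction factor, since cold hardening can change how well thylakoids survive freezing. For the seasonal comparison, assay fresh preps and record leaf Fv/Fm at each harvest.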